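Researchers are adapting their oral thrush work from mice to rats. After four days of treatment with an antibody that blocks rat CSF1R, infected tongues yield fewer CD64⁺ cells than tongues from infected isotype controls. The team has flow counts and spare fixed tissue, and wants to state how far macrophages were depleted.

CD64 expression and sensitivity to CSF1R blockade vary between tissues. In acutely infected mouse tongue, brief blockade removes CD64-high Langerin⁺ dendritic cells, while Langerin⁻ macrophage-like cells remain near control numbers.

**Does the decline establish macrophage loss?** No, the missing cells could be dendritic cells.

**What should the team measure?** They should count Langerin⁺ and Langerin⁻ phagocytes separately in both groups, check dendritic identity with Zbtb46, and stain the spare epithelium for Langerin.

**Can they assume the mouse pattern?** No, that evidence is narrow, so both markers and depletion need validating in rats.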